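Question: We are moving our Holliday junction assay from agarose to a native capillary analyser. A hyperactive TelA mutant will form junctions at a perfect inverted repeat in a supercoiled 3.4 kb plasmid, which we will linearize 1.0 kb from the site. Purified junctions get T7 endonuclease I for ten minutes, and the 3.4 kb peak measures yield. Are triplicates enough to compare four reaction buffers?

Best answer: That depends on what the peak represents. You are counting a structure through one predicted cleavage product, and the prediction comes from asymmetric substrates, whereas yours is symmetric. If an enzyme divides an unfamiliar substrate differently, material escapes the measurement in every replicate, and close agreement won't reveal the loss.

Your peak requires cuts in two opposing strands, leaving arms joined in pairs. Any junction separated into four arms goes uncounted. You would underestimate yield, and could mistake a change in cleavage proportions for a buffer effect.

On native gels, T7 endonuclease I does turn these TelA junctions mainly into single arms, as if it cut all four strands, even in a brief digest. Symmetry is a plausible reason, though unproven, and changing the detector won't change what is in the tube. Nor does an asymmetric centre reliably prevent it. Expect your main peaks at 2.4 and 1.0 kb, with lesser ones at 3.4, 4.8 and 2.0 kb.

The gel evidence is only qualitative, so run a pilot covering all five sizes. Include purified junction without nuclease, because ordinary telomere resolution also gives arms, and digested unreacted substrate, to exclude cutting of the site itself. If both are clean, sum the mass in all five peaks and choose your replicate number from the scatter in that total.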